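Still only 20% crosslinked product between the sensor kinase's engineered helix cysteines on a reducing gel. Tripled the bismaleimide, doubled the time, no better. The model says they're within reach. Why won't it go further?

My best bet is that both cysteines are getting capped by separate bismaleimide molecules. That dead end runs like uncrosslinked protein, and more reagent favours it. Titrate downward, trying 0.25, 0.5, 1 and 2 linkers per cysteine pair for 30 minutes at pH 7, using fresh stock in dry DMSO. If the link is between subunits with one cysteine each, count one pair per dimer.

Next, the cysteines may already be oxidised, since a reducing gel hides disulfides. Run untreated protein without reductant. To fix it, reduce with 5 mM DTT for 30 minutes, desalt into degassed buffer with 1 mM EDTA, and crosslink immediately. Remove TCEP too if you use it, because it also consumes maleimides. A disulfide between very close cysteines may survive routine DTT, so if it persists, titrate towards 100 mM before desalting thoroughly.

Third, the helices may rarely adopt the modelled geometry, since their rotation and register depend on signalling state. Try adding ligand or nucleotide, or a longer linker such as BMH.

The quickest way to distinguish these is PEG-maleimide labelling in SDS, before and after crosslinking, with excess linker removed first. Little shift beforehand means the thiols were already blocked. A shift beforehand but none in the uncrosslinked material afterwards means capping. Thiols still free afterwards suggest burial or dead reagent.

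If capping persists at low ratios and with a longer linker, move the cysteines a residue or a helical turn.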